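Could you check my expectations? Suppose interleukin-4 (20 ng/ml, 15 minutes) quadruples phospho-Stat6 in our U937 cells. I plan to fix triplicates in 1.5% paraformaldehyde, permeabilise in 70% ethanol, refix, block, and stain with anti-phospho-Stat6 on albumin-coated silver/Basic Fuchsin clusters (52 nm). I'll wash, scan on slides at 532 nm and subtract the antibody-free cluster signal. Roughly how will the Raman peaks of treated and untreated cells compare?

Each bound cluster contributes the Basic Fuchsin spectrum, so peak height, averaged over enough cells, should track the amount of phospho-Stat6 labelled. Stimulation changes how many clusters bind, leaving the peak positions alone.

I do wonder about size, since a 52 nm cluster is several times wider than an antibody and won't reach every epitope, particularly in the nucleus. However, both groups get the same fixation and permeabilisation, and missing a similar fraction of targets in each cancels in the ratio. To change the answer substantially, stimulation would have to make the protein much less accessible, or pack it so tightly that clusters compete for space. Ethanol opens the nuclear membranes as well as the plasma membrane, and phospho-Stat6 is a fairly scarce protein spread through a large volume, so I'd expect the main cost to be absolute brightness.

After subtracting the antibody-free signal, you should see the same Basic Fuchsin peaks in both groups, roughly four times as high in the treated cells.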